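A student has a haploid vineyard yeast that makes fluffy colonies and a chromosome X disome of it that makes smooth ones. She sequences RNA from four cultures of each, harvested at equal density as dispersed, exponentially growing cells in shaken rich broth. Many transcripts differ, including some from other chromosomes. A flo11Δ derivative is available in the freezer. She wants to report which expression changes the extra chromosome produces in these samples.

**Question 1. Most people would start by comparing the disome directly with its parent. Is that sound here?**

Yes. Extra controls are needed when RNA comes from colonies of different shapes and one wants to know what shape contributes. In that setting, flo11Δ can exaggerate the contribution, because losing Flo11 alters many genes that smoothness alone does not. A smooth mutant that keeps expressing FLO11, such as cis3Δ, then gives a better estimate. This student, however, harvested dispersed cells from broth. Neither strain had any colony structure, so a difference in structure cannot explain her data.

**Question 2. How should she carry out the analysis?**

She should first check that replicates cluster by strain and that each disomic culture has retained its extra chromosome. Next she should calculate normalization factors from genes outside chromosome X, so that the doubled chromosome does not shift the baseline. She can then fit a standard count model, obtain log2 fold changes of disome over parent, and correct for multiple testing.

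Two copies in a haploid predict a doubling, which is one log2 unit. To find chromosome X genes that depart from simple dosage, she should subtract one from their log2 fold changes and test whether the remainder differs from zero. Genes elsewhere need no adjustment. She has no reason to thaw flo11Δ or build another smooth strain for this purpose.

**Question 3. What may she conclude?**

Provided the strains are otherwise identical, she may report the differences as direct or indirect effects of the extra chromosome during growth in broth. If FLO11 is repressed, any response to that repression still counts among those effects. She should state the growth conditions, since the same strains may express different genes as colonies on agar.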